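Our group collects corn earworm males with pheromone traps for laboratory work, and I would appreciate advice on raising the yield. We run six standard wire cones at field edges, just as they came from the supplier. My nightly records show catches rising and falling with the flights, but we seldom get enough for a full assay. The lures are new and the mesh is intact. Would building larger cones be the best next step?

Pheromone trap counts reflect how visible a trap is as well as how many moths smell it. Even in the dark, earworm males seem to respond to brightness against the crop. A larger gray cone would still offer little contrast, so brighten the ones you own first.

Tie white cheesecloth around three cones and, separately, around their collectors. Apply the same fabric and thickness throughout without blocking the entrances or funnels. Hang each lure in the middle of the opening, keep the traps clear of leaves, and replace soiled fabric. Yellow cloth will also serve.

Pair each altered trap with an untouched one carrying an identical lure, and have them trade places nightly for several complete cycles. Express each catch as a proportion of that night's total for the pair, which adjusts for the changing flights. Review those proportions with the actual counts and survival.

You may see a moderate rise or several times the catch. Nobody knows why it varies, and the evidence covers only short periods in corn and sorghum, so schedule assays around what you measure.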